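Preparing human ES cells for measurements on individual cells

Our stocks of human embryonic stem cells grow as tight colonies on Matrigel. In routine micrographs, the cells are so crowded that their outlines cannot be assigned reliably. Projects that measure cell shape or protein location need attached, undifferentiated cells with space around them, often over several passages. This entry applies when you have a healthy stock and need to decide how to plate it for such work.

1. Combine untreated polystyrene, fibroblast-conditioned medium and 10 µM Y-27632. This choice matters most. Inhibiting ROCK loosens myosin II-dependent junctions, but colonies persist on Matrigel at this dose, and cells in mTeSR fail to attach to untreated plastic. Do not substitute ultra-low-attachment dishes, which may behave differently.
2. Dissociate with trypsin-EDTA and seed about 10,000 cells/cm², because crowding encourages clusters.
3. Include inhibitor at every feed. Dispersed growth relies on sustained exposure, so an overnight survival dose cannot be assumed to work.
4. Image the dish surface on days 2–3. Although the plastic is untreated, expect attached, compact cells with large nuclei.
5. Passage every 3–4 days, since small clusters appear by day 5.
6. Calculate the fraction of Oct3/4-positive cells with linear E-cadherin at shared borders, and compare it with colony controls. Location matters because total E-cadherin can stay unchanged.
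7. Confirm Nanog expression, three-germ-layer potential and colony recovery on Matrigel without inhibitor, because appearance alone cannot establish pluripotency. Check the karyotype too, as the evidence comes from one laboratory and leaves chromosome stability open.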